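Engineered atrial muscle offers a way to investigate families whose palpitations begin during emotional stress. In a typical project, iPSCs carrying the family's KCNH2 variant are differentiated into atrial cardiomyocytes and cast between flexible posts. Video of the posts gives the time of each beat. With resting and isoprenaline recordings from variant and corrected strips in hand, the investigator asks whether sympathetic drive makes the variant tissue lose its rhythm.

Answering this question requires nerves of the appropriate genotype. Sympathetic neurons also use KCNH2, and a variant can leave them firing excessively. A dissolved agonist reproduces neither that firing nor the local release of norepinephrine and co-transmitters. Mutant tissue may consequently beat more evenly in isoprenaline yet erratically when its neurons are stimulated.

Attach a day-40 sympathetic organoid to each four-week strip and allow six weeks for innervation. Prepare fully variant tissues, fully corrected tissues, and corrected muscle with variant neurons. Cast spares, as roughly a third may not respond.

Record a baseline at the calcium concentration giving half-maximal contraction. Apply 100 nM atropine to block muscarinic effects, followed by 30 µM nicotine to activate the neurons. Compare the standard deviation of intervals in the first 30 seconds with baseline and between groups, confirming extra beats by eye. Irregularity that survives 1 µM propranolol may still be neuronal.

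The approach rests on few variants, and its transfer to atrial strips needs checking. Corrected tissues should accelerate, and neuron-free strips should reveal any direct action of nicotine.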